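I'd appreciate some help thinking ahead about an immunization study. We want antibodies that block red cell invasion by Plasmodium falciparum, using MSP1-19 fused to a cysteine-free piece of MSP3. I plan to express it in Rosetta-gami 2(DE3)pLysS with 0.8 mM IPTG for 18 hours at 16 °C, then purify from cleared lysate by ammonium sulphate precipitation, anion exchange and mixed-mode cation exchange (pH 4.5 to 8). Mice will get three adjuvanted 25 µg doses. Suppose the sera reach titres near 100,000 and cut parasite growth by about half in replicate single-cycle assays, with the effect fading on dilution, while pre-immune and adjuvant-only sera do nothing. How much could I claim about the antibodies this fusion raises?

Let's imagine our claim turned out wrong despite clean controls, and trace back. The first suspect is folding. MSP1-19 has two disulphide-rich EGF-like domains, and its inhibitory epitopes depend on their shape. A titre of 100,000 against the immunogen could look just as good with scrambled protein, and our purification doesn't guarantee a single fold.

However, this host has an oxidising cytoplasm, cold expression favours folding, and MSP1-19 can fold properly in bacteria. More tellingly, our sera act on live parasites, which display native antigen. For misfolding to have destroyed the relevant epitopes, something else would have to explain the inhibition. Antibodies to MSP3 could contribute, although they are best known for acting with monocytes, and they would still be antibodies raised by our fusion. Some misfolded material might lower potency without overturning the result.

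The other thing our controls can't see is a response to co-purified bacterial material, since adjuvant-only mice never receive it. But antibodies to E. coli proteins, or lingering serum effects of endotoxin, are unlikely to halve parasite growth. General mouse serum toxicity is already covered by the inactive controls at matched concentrations. Retaining activity in purified IgG and reversing it with antigen would tighten the attribution.

We can therefore claim that the fusion is strongly immunogenic in mice and raises antibodies that inhibit growth of the tested P. falciparum strain in vitro, dose-dependently and by about half at the stated serum concentration. Reduced invasion is the likeliest mechanism, and counting new rings just after reinvasion would establish it more directly. Assigning the activity to either component would need depletion or competition with each, and the result does not yet establish activity across strains or protection in vivo.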